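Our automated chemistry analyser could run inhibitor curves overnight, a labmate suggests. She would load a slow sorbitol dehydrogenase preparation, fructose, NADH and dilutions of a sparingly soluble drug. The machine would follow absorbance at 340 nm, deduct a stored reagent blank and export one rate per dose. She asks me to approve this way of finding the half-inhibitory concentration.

Each exported rate combines enzyme turnover with any drift that the stored blank misses. In fluorescence plate assays of AKR1C3 reducing etiocholanolone, some enzyme-free wells fade faster than reactions, particularly at high indomethacin doses, leaving no half-inhibitory concentration. Comparable drift, though not established for her analyser, would spoil her curve too.

She should first inspect replicate raw traces with and without enzyme at zero, middle and top doses. I would approve the run if blanks match across doses and barely drift or scatter beside the uninhibited rate. If drift swamps the reaction, she should measure sorbitol instead.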